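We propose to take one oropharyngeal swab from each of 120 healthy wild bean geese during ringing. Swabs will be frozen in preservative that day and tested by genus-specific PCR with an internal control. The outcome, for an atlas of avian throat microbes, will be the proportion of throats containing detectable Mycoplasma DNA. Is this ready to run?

The proposal samples one body site, which often invites trouble: organisms living elsewhere go unseen, and their hosts are counted as free of them. In healthy wild geese, Mycoplasma is found chiefly in the cloaca, so throat swabs miss most carriers.

That becomes an error, however, only when the result is taken to describe the whole bird. The atlas asks about throats. A goose with a positive cloaca and a negative throat is correctly scored as negative for this purpose, however many such geese there are.

A carrier survey would need cloacal swabs, but this project can proceed as written. Take the oropharyngeal swabs, expect few positives, and report positive throats divided by throats tested.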